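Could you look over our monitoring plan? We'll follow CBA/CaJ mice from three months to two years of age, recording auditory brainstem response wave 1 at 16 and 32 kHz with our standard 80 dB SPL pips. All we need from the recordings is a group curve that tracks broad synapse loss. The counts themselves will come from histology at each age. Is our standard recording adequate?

Yes. Level becomes a concern when you predict counts across young, aged and previously noise-exposed mice, or rank wave 1 against an envelope following response. For those jobs, 60 dB does better and 80 dB alone undersells the test.

You only need to track broad loss, which the 80 dB amplitude does, and your counts will come from tissue. Keep the sound calibration and electrode placement consistent, measure wave 1 at each visit, and plot group means against age. Carry on at 80 dB SPL.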